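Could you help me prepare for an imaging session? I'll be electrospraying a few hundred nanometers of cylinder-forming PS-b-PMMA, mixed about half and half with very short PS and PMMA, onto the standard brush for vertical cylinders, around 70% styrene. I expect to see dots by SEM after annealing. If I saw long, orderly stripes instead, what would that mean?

Stripes would most likely be cylinders lying flat, and would not by themselves indicate a faulty brush. Your standard comes from neat copolymers. In sprayed blends like yours, around 300 nm thick, well-ordered cylinders lie horizontally on that kind of brush. Whether blending itself is responsible is unsettled.

Standing lamellae also look striped from above, so cleave the sample, image the entire edge, and confirm the structure with grazing-incidence X-ray scattering. If the cylinders are horizontal, try other brush compositions with this blend, and accept one only when they stand through the full depth.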